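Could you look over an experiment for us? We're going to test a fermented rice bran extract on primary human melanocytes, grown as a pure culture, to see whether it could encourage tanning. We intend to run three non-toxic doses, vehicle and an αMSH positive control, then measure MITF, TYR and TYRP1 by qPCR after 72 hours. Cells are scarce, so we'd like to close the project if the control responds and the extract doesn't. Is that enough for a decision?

Add wells that receive the extract together with an αMSH dose too low to act alone. In mouse B16F10 monoculture, a melanogenic extract can leave these three transcripts unchanged despite a working positive control, yet raise them when given this priming. Nobody has established that for human melanocytes, so check it in your cells.

Run five conditions: vehicle, low αMSH, the highest non-toxic extract dose, those two combined, and full-strength αMSH. Start with the B16F10 concentrations, 0.2 nM for priming and 20 nM for the control. At 72 hours, calculate 2^(−ΔΔCt) against your reference gene, comparing the combination with low αMSH alone and everything else with vehicle.

Read the controls first. If full-strength αMSH fails to raise MITF and TYR, fix the assay, and if the low dose raises them, reduce it. An extract that works alone needs no priming. If it works only in combination, use priming for the dose series and report "active with priming". If neither works, try keratinocyte co-culture, with assays that distinguish the melanocytes' transcripts, before closing the project.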